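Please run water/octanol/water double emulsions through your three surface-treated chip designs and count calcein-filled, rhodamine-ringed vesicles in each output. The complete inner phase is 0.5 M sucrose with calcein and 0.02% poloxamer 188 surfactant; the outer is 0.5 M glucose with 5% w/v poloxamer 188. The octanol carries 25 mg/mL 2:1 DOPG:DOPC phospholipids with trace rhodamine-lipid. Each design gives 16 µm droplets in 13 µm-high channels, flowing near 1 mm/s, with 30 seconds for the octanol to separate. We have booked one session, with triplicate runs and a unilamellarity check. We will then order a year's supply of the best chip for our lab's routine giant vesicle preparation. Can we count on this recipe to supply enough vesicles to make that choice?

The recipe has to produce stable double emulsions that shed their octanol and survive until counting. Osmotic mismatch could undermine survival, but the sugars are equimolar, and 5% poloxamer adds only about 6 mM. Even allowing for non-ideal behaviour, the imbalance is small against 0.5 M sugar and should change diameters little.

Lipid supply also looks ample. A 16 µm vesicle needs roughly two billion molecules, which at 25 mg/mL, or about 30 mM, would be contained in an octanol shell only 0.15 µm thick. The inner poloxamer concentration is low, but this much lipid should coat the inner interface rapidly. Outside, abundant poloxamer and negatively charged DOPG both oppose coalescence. Keeping droplets apart, however, is different from keeping a newly exposed bilayer whole. The customary 5% poloxamer usually accompanies glycerol, which this recipe omits, so it matters whether that much surfactant is still tolerated while the octanol pulls away.

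First principles leave the answer open, and it has only been learned by making such vesicles. Results without glycerol range from almost complete rupture during separation to routinely intact vesicles, depending on the laboratory. Uneven interfacial tension may be responsible for the bursting, but neither that explanation nor the reason for the variation is established. Because the three designs use identical solutions, a bad outcome would probably strike them all, and the counts would say nothing about which chip to buy.

The recipe therefore cannot safely be assumed to supply enough vesicles. Ahead of the booking, one chip should be run briefly with 5% and then 0.1% w/v outer poloxamer, with everything else unchanged. Evidence for the lower concentration is limited, which is why both belong in the trial. Counting rhodamine-ringed objects that still contain calcein will show whether either suffers heavy losses. The triplicate comparison should then use the concentration that gives abundant filled vesicles.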